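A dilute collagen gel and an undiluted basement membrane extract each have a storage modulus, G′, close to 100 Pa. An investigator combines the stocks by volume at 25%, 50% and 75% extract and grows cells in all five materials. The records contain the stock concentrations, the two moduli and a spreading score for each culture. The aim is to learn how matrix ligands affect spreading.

**1. The natural first move is to label every gel 100 Pa and plot spreading against extract content. Why does this fall short?**

Each stock dilutes the other, and a network loses stiffness faster than it loses concentration. Collagen at half strength retains only about a quarter to an eighth of its G′. The extract may also leave fibrils less connected while being too dilute to carry the load itself. Expect stiffness to persist at around 25% extract but to lie below both pure gels at 50% and 75%.

**2. How should the investigator establish what the cells experienced?**

First, multiply the collagen stock concentration by 0.75, 0.50 and 0.25 to get the final concentrations.

Second, calculate a dilution-only baseline, G′(f) = Gc(1−f)^a + Ge·f^b, where f is the extract fraction and Gc and Ge are the pure collagen and extract moduli. The exponents are the log-log slopes of modulus against concentration for each component diluted alone. Provisional values of two give 50 Pa at the midpoint. This guide is unvalidated and may predict softening at 25% that does not appear.

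Third, polymerise each blend on the rheometer for 30 minutes at 37 °C and read G′ at 1 Hz and 1% strain, at least in triplicate with one extract lot. Readings above the baseline suggest reinforcement, and readings below it suggest interference.

Fourth, examine fibril length and branching by confocal reflection, beside collagen equally diluted with buffer. Pure extract will show no fibrils.

**3. What can be concluded about spreading?**

In softened blends, ligand effects are confounded with stiffness and connectivity. A better series fixes final collagen using a stronger stock, and it needs fresh measurements because it may stiffen. The expected dip rests on little evidence, so its depth and position must be checked for each collagen source, concentration and extract lot.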